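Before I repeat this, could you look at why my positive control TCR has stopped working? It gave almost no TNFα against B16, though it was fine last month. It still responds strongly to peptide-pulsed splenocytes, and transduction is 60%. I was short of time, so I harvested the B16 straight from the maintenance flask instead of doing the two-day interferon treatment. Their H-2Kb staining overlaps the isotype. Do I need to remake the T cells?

No, keep the T cells, since the splenocyte response shows they work. B16 expresses very little MHC class I without interferon, and your H-2Kb stain fits that.

1. Treat B16 with mouse IFNγ at 10 to 20 ng/mL for 48 hours. Human IFNγ won't work.
2. Confirm that H-2Kb has risen, along with H-2Db if that is your TCR's restriction, using splenocytes as a staining control.
3. Wash well and coculture at about 1:1, comparing untreated, treated and treated peptide-pulsed B16 (1 µM for an hour).

If MHC stays low, try fresh IFNγ, then an earlier B16 vial. If MHC rises but only pulsed cells stimulate, suspect antigen loss and thaw earlier cells. Any test TCRs that were negative on the untreated B16 also need repeating.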